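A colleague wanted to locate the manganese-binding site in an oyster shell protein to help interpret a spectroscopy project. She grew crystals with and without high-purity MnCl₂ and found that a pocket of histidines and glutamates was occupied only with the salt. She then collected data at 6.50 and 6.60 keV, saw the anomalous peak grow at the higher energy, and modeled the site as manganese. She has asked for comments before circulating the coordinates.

An anomalous peak sums the contributions of every metal occupying that position across the crystal. Her increase therefore establishes some manganese, but a site containing half zinc would still show a roughly threefold rise. Zinc generally binds these ligands more tightly and can arrive with the protein or labware. Neither pure salt nor an empty control excludes it.

The essential missing measurement is a pair of datasets at 9.60 and 9.70 keV, spanning zinc's edge. She should collect these and repeat the manganese pair on one crystal at low dose. An emission spectrum at 12 keV will show whether other pairs are needed, such as 7.07 and 7.17 keV for iron.

With phases and resolution held constant, she should divide each site peak by the mean peak of well-ordered sulfurs, then multiply by 0.8 for the manganese pair or 0.4 for the zinc pair. Each pair's increase, divided by 3.4, approximates that metal's occupancy. The increase is what counts, because manganese also scatters at zinc's edge.

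If both rise, she should model a mixture. Meanwhile, her assignment should circulate as provisional.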